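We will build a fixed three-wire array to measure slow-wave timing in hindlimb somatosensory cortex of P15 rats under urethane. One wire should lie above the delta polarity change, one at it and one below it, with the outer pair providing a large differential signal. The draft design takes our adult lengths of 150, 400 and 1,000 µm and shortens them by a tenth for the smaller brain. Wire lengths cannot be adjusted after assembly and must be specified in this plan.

Wire lengths will be set from pilot depth profiles in P15 animals, with 750–900 µm as the provisional range for the middle wire. Delta reverses there at this age, in layers IV–V. The upper- and middle-layer excitatory currents that produce the adult reversal in layers II–III supply little of the juvenile wave, presumably owing to immature middle-layer pathways.

An unscaled 400 µm wire would be 350–500 µm too shallow, and shortening it increases the miss. The draft's deepest wire, at 900 µm, would land near the reversal and pick up little delta.

Two or three pilot pups will be recorded at the same site under urethane, using a cortex-spanning linear probe and a neck reference. We will measure the depth below the pia at which the dominant delta waves change sign, then establish its layer from dye tracks corrected for shrinkage. Histology will guide placement if the gradual crossing cannot be resolved.

We will then cut the upper wire for layers II–III, the middle wire for the measured reversal, and the lower wire for layer VI, where the main delta component is most negative.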